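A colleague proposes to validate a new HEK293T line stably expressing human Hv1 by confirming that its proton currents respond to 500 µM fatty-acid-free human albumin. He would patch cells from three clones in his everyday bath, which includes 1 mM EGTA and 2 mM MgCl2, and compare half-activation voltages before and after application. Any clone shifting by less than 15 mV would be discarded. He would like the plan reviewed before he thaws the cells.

Human Hv1 in HEK293T cells activates about 40 mV more negatively when the bath contains 1 mM EGTA, and albumin's own effect is then masked. His acceptance rule would therefore throw away good clones. Their large baseline currents would make the recordings look healthy, giving him little reason to suspect the solution.

He should replace the bath with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no metal chelator. Under those conditions, 500 µM albumin itself shifts activation by around −40 mV, well beyond his cutoff. He should not substitute EDTA, which moves the baseline as much as EGTA in this cell type.

The pipette should contain 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Holding at −60 mV, he should apply 1.5 s steps up to +60 mV every 10 s, divide current by voltage minus reversal potential, and fit Boltzmann curves to the resulting conductances.

My recommendation is to thaw the clones and judge all three in the chelator-free bath.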